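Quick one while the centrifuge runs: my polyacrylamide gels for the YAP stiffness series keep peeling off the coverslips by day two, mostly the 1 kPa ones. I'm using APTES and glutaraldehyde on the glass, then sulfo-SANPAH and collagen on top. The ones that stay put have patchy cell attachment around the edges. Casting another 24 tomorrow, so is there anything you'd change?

I'd change the glass activation first, since old APTES or glutaraldehyde is the usual culprit, and soft gels swell enough to expose a weak bond.

- Clean the glass with plasma or 0.1 M NaOH, then use fresh 2% APTES in ethanol for 10 minutes. Rinse thoroughly, give it 30 minutes in fresh 0.5% glutaraldehyde, rinse and dry.
- Degas the mix and use fresh APS, since oxygen inhibits polymerization at the edges. Slide off a hydrophobic top coverslip under buffer.
- For even attachment, cover the whole gel with sulfo-SANPAH diluted immediately before UV, treat twice, and keep it submerged in collagen overnight at 4°C.

Cast a few extra on methacrylate-silanized glass if you have the silane, as it bonds directly into the gel and is your best fallback.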